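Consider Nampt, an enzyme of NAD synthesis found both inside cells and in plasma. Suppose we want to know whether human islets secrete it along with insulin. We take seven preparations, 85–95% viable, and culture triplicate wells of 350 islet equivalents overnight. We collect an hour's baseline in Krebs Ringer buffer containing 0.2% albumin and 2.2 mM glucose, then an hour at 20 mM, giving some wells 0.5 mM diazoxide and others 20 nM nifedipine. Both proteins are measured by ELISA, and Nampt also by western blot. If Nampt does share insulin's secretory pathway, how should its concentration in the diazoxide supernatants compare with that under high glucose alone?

Your prediction depends on where diazoxide acts. Glucose metabolism raises ATP and closes the beta cell's ATP-sensitive potassium channels, which depolarises the membrane, admits calcium and triggers granule exocytosis. Diazoxide holds those channels open, and 0.5 mM is ample even with 0.2% albumin present. Anything released through that pathway should lose most of its glucose response.

The main alternative to consider is leakage. Nampt is a cytosolic protein, and your preparations contain 5–15% non-viable cells, so some will probably reach the buffer without being secreted. To mimic stimulation, however, leakage would have to rise substantially during the second hour. An hour at 20 mM glucose is a routine stimulus, whereas glucose toxicity generally takes days. Cells that were already damaged should contribute to the baseline too, and their leakage would not be expected to stop with diazoxide. Leakage is therefore more likely to add a background than to create a drug-sensitive rise. Measuring lactate dehydrogenase in the same supernatants would check this cheaply.

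I would also be careful about expecting the two drugs to match. Nifedipine at 20 nM may block only some of the L-type calcium current, and human beta cells use other calcium channels as well. A weaker effect in those wells would not argue against a shared pathway, provided insulin behaves similarly.

If Nampt shares insulin's pathway, its concentration should be clearly lower with diazoxide than with 20 mM glucose alone, falling towards the 2.2 mM baseline in parallel with insulin. The western blot should show a correspondingly weaker band. You should not expect zero, because basal release and leakage will remain, and the percentage fall may be smaller than insulin's. That result would support release dependent on depolarisation, although showing that both proteins occupy the same granules would require localisation.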